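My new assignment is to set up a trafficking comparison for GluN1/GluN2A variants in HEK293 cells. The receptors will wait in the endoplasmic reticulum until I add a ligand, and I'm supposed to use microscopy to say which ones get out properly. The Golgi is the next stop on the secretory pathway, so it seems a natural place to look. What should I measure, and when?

Surface staining an hour after release should be my default. Wild type is at the membrane by about then, yet shows no detectable Golgi buildup along the way. If I scored Golgi overlap, I could mistake successful export for retention.

I'll need the ARIAD module and an outward-facing mNeonGreen on GluN1-1a, transfected at 1:2 with untagged GluN2A. The next day I'll give 1 µM ligand for 60 minutes, fix briefly, and label the tag without permeabilizing. My number for each cell will be antibody signal minus background, divided by mNeonGreen's own fluorescence and scaled to released wild type. Wells without ligand, and released wells without GluN2A, should be essentially blank.

Labs don't all agree about the Golgi pattern, so I want to see it for myself. That means both readouts on wild type at 0, 15, 30 and 60 minutes, next to GluN1/GluN3A, which should light up the Golgi around the half hour. I'll book that time course first and build the variant comparison around the surface stain.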